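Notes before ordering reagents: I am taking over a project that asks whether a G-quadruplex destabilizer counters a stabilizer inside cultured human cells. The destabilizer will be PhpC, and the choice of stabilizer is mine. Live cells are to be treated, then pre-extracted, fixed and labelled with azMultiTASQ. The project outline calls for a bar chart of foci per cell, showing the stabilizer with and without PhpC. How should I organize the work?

First, I must include cells given PhpC alone and use them as the reference for the combination. In HeLa cells labelled this way, 20 µM PhpC for about 5 h increases cytoplasmic foci some four- to fivefold. For another line or schedule, I have to regard the baseline as unknown until I measure it. The two bars in the outline would merge any such shift with a change in the stabilizer's effect, so PhpC could appear to strengthen the drug it is meant to oppose.

That makes four groups: untreated, stabilizer, PhpC and both. I'll choose pyridostatin. Live cells get 20 µM PhpC or vehicle for 1 h, and then I add 2 µM pyridostatin or vehicle for 4 h.

Next comes processing. All groups go through the same extraction, fixation, labelling and imaging, and I lock the detection thresholds. I'll count the compartments separately, because the nuclear rise under PhpC is smaller and less certain than the cytoplasmic one.

For each compartment I then calculate two responses. One is pyridostatin relative to untreated cells, and the other is the combination relative to PhpC alone. I'll express each by subtraction and by division. Should the two baselines coincide, this reduces to the direct comparison in the outline.

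I expect a smaller fold rise after PhpC, but dividing by a larger baseline does that by itself. The cause of the extra foci is also unsettled. They might reflect stress responses and translation-related processes involving G-quadruplexes, or RNA granules that survive extraction and bring counts near a ceiling. With a ceiling, a smaller rise would not demonstrate destabilization.

So my last step is to repeat the four groups with γH2AX immunostaining, using 10 µM pyridostatin for a strong response. This measures DNA damage rather than folding. In HeLa cells PhpC leaves its baseline alone and roughly halves the induced fold rise, so direct comparison works for that marker.

I'll order the γH2AX antibody with the probe, and replace the two-bar chart with four bars each for cytoplasmic foci, nuclear foci and γH2AX.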